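A cell biologist would naturally assume that better staining gives a truer outline. Yet adding verapamil to improve SiR-actin labelling in HeLa cells can worsen the membrane blistering that the stain already causes, probably by stabilising actin filaments. The effort to get a stronger signal further distorts the shape.

Someone tracking fat cells in fly pupae might equally trust any marker that shows actin clearly. But Utrophin-GFP slows these cells, probably by making their actin too stable, and GMA-GFP alters their speed by an unknown route despite normal-looking pictures.

These tools all act on the working system that they report on, so a clear readout can describe an altered process.

Try this exercise.

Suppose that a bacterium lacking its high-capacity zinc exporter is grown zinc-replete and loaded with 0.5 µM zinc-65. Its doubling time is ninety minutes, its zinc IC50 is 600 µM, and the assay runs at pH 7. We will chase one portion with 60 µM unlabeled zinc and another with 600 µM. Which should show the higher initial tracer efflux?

The solution begins by recognising the chase as the tool, with export as the working system. Strengthening it resembles adding verapamil: it should improve the assay, here by suppressing tracer reuptake, but it also burdens the cells. The direction comes from knowledge of zinc transport rather than from the analogy. Near the IC50, label loss in such cells can fall by about 40%, probably through inhibition or dilution of internal tracer. Expect 60 µM to match or beat 600 µM, which could make the remaining exporters look feeble.

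A full answer states that the chase is itself a metal dose. Start at 60 µM, a tenth of this strain's IC50, and include 200 µM and an unchased control in the comparison. Measure total cellular zinc by ICP-MS before and after, since radioactivity misses unlabeled metal. Slower label loss with soaring total zinc calls for a lower dose, and does not establish that total export has fallen.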